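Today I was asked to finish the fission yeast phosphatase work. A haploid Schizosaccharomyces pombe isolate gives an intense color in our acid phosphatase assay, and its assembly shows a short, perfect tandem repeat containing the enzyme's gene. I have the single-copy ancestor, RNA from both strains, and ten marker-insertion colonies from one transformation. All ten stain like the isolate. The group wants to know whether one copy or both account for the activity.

Those ten colonies cannot answer that until I know where their markers sit. One of two identical copies can dominate the recovered knockouts while the copy that matters escapes entirely.

First I will read the surrounding sequence. The leading copy probably retains its normal upstream region, while the trailing one follows the new junction. Is something strongly transcribed pointing into it without a terminator?

Then I will measure transcript against the ancestor. Dosage predicts roughly double, so a far larger increase would warn me that the copies may differ.

The essential job is mapping every colony. I will put one primer downstream of the insertion site and pair it separately with a primer upstream of the whole repeat and a primer straddling the junction. These report on the leading and trailing copies respectively, and the marker will enlarge one product. I must also confirm that the duplication is still there.

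My colonies could be siblings, so I need about a dozen from independent transformations to estimate recovery. If both mutants turn up, I simply compare their activities. If one never appears among n clones, the 95% upper limit on its share q is 1 − 0.05^(1/n), or 22% for twelve. A 95% chance of finding it takes ln(0.05)/ln(1 − q) clones, which means 59 at 5% and 299 at 1%. Since q might be zero, I would switch to an arm specific to that position. I have no evidence that this will work, so those clones get mapped too.

Alongside that, I would build reporters with no promoter, the native promoter, and the junction plus promoter, checking growth in case burden distorts the signals. A stronger junction reporter would implicate the trailing copy, though necessity requires its disruption.

Evidence for such skew is thin and comes from bacteria, so my own tally must tell me whether it occurs here. I will not call a missing mutant lethal.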